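Tumour biologists might reasonably expect equal numbers of living melanoma cells to give similar tumours. But B16F10 cells from crowded dishes form smaller or fewer tumours in mice, probably because they have matured and slowed their growth. A standard procedure does not reset the material put through it, so a yield established after one history may fail after another.

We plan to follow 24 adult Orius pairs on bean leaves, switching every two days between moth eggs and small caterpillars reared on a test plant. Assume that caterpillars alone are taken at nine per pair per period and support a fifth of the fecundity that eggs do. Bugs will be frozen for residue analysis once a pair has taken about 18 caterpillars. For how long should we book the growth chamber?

The timetable depends on transferring a rate between differently kept animals, whose condition will follow them into the dish. Earlier feeding corresponds to culture density, and caterpillar consumption to tumour yield. The baseline suggests two caterpillar periods, or eight days, but it describes hungry bugs, and ours would by then have taken only five or six. Unlike overgrown cells, they needn't be replaced, since their history is part of the design. It is the estimate that must change.

With eggs every other period, Orius mostly passes up poorer prey in between, probably drawing on reserves, and eats about a third of the baseline number. At three caterpillars per four-day cycle, reaching 18 takes about 24 days. Book four weeks provisionally. The ratio is thinly supported, so first pilot several cycles, counting survivors at each change, subtracting losses in predator-free dishes, and recording bug deaths to judge whether enough pairs will last.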